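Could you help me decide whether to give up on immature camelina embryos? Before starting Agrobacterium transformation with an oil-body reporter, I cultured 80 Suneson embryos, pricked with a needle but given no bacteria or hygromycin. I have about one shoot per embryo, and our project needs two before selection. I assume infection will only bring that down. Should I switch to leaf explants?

Keep the embryos until you have tested pricking and inoculation together. In this explant, inoculation can roughly double or triple the shoot yield of pricked embryos while doing little for intact ones, so your pilot is not a ceiling.

Pre-culture 1.2–1.6 mm embryos for three days. Assign at least three dishes of 20 to each of five groups: untreated, inoculated only, pricked only, pricked and mock-inoculated, and pricked and inoculated. If embryos are scarce, prioritize the last.

Prick each hypocotyl three to five times, then immediately immerse in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone. Apply a 450 mbar vacuum for three minutes, release slowly, wait twelve minutes, and blot. Co-cultivate for 48 hours at 21°C in darkness. Regenerate every group for ten weeks with 150 mg/L Timentin and no hygromycin.

Calculate shoots per starting embryo for each dish, and compare the combined treatment's mean with your target of two. Evidence for the boost is thin, so let your own counts decide. The mock group will help distinguish bacteria from media and handling.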